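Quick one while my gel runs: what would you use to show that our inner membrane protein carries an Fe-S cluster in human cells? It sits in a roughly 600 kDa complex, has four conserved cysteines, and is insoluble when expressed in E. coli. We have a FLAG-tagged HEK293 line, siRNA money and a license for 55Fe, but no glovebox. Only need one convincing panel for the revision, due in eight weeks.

I'd use 55Fe labeling, immunoprecipitation and scintillation counting, showing that the signal depends on your protein and its cysteines. No glovebox is needed. Don't rest the panel on ISCU knockdown: it drives mitochondrial iron accumulation, which can raise counts in large complexes even when the cluster is real.

Instead, capture the complex through a FLAG-tagged partner that ligates no cluster, and deplete your protein plus any other Fe-S subunits. Transfect siRNA at 10 to 20 nM on days 0 and 3, add about 1 µM 55Fe-transferrin for the last 48 hours, and harvest on day 6. Lyse crude mitochondria from one or two 15 cm dishes in 1% digitonin without EDTA, bind for an hour at 4 °C, wash four times and elute with FLAG peptide. Count 90% and blot the rest.

Plot three biological replicates per mg input, with an unrelated mitochondrial FLAG protein as background. Counts should fall toward background while lysate 55Fe stays similar. If only your protein can be tagged, compare wild type with a cysteine mutant, normalized to recovered bait.

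The iron could still belong to a partner. Check by blue native PAGE that the mutant assembles, or find a harsher wash that strips partners but retains counts. If neither works, claim only that the complex binds iron.

Order the constructs now and pilot tagged against untagged cells in the first two weeks. The ISCU artifact isn't universal, so include that knockdown and check lysate and background counts. If signal is low, scale up or overexpress transiently. Destabilization after ISCU knockdown is a useful fallback, though it is indirect evidence.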